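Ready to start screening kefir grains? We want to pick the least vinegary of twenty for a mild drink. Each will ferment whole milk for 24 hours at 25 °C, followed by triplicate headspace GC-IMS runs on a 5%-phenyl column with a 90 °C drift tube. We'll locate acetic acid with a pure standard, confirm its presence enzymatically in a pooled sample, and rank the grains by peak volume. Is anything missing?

Best answer: You are joining two pieces of evidence, that the compound is in the sample and that a signal sits where it should. Neither shows that the compound produces the signal. A detector can miss an abundant substance while responding strongly to traces of others in the same place.

Kefir grains carry yeasts and bacteria that supply ethyl acetate and diacetyl. On your column type, the ester can match two acetic acid peaks and diacetyl a third, while the acid itself can be undetectable at 700 mg/L. You would then overreport the acid and discard your most aromatic grains as vinegary. Other setups separate all three, for unknown reasons, so find out which kind you have before screening.

Inject acetic acid, ethyl acetate and diacetyl individually, plus ethanol, whose tail can interfere. Then run a similar fermented milk with little yeast and at least as much assayed acetic acid as your kefirs. If the peaks don't appear, rank the grains enzymatically, and tentatively relabel only the peaks that match your aroma standards. Should diacetyl overlap the acid, use a polar column or, hardware permitting, try the drift tube near 120 °C. Rerun the standards afterwards, checking ethyl acetate separately.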